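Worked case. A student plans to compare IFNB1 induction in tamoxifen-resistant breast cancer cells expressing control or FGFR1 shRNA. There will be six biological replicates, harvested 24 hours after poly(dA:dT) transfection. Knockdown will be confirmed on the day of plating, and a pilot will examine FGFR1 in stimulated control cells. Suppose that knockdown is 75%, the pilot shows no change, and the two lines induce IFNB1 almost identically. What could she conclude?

Notice that neither check examines the manipulated cells under the test condition. A treatment may affect a manipulated system in a way that it doesn't affect a normal one, and if it cancels the manipulation, replication merely gives a precise comparison of similar things. The unexamined group here is the stimulated knockdown. Were FGFR1 to recover there, its effect could be underestimated and a suppressor dismissed.

She can therefore conclude only that the lines respond alike. Within 24 hours, poly(dA:dT) can restore a silenced transcript partly or completely while leaving control levels untouched. This rests on limited mRNA evidence, and its mechanism is unknown.

She should assay FGFR1 in the same RNA as IFNB1, in all four groups. With ΔCq as target Cq minus reference Cq, the remaining fraction is R = 2^−(ΔCq_knockdown − ΔCq_control), calculated separately for mock and stimulated cells. If R climbs from 0.25 towards 1, the experiment is inconclusive, and she should repeat it with a knockout or an acute inhibitor.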